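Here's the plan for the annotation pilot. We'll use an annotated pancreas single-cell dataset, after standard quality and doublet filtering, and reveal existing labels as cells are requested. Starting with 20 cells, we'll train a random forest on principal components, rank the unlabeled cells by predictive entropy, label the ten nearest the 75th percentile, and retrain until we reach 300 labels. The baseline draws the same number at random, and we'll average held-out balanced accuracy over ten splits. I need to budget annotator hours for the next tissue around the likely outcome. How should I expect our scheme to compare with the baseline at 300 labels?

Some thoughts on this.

What drives balanced accuracy here? Every cell type counts equally. Pancreas datasets usually have a few abundant types and several near or below one percent. With ten types, missing one entirely costs up to ten points. So the rare types should decide this comparison.

What does random sampling deliver? A type at one percent gets about three of the 300 labels, with a 95 percent chance of at least one. The starting 20 cells miss that same type about 82 percent of the time. Your scheme must therefore discover most rare types through its queries.

Where will those cells rank? A forest tends to split its votes on unfamiliar cells, so I expect many to have very high entropy. But together they may be only five percent of the pool. They could all fit well above the 75th percentile. In a pool of 5,000, you skip the 1,250 most uncertain cells each round. The ten you choose will probably be slightly atypical members of common types.

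Will 28 rounds fix that? Probably not. Removing 280 cells barely shifts the cutoff. As the common types become more certain, the neglected rare cells should stay near the top. Some unseen types may resemble a known one and fall in your window, but that is luck.

Does skipping the top protect you from junk? It offers little here. You have already filtered poor cells and doublets, and the revealed labels involve no annotator hesitation. Ten splits will reduce noise without removing the sampling bias.

I expect your scheme to do no better than random at 300 labels, and probably worse. I am moderately confident of the direction, though a dataset with few rare types could give a tie. Budget the next tissue at the full random-sampling hours, with no savings assumed. Since pilot labels are free, add an arm that takes the ten highest-entropy cells before committing those hours.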